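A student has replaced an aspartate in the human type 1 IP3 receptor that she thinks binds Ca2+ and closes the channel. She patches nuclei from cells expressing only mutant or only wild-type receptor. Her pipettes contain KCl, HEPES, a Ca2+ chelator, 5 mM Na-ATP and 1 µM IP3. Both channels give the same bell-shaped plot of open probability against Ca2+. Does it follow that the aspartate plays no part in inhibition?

The pipette holds 5 mM ATP and no Mg2+, so most of that ATP is free. Free ATP tunes the receptor's Ca2+ sensitivity with an EC50 near 150 µM. Approximating its fractional effect by a hyperbola gives

f = [ATP]/([ATP] + 150 µM).

At 5 mM, f is about 0.97. Her curves therefore describe only the saturated receptor, in which an inhibition mutant can close just like wild type. Changing IP3 leaves ATP saturating and will not expose the defect.

Rearranging gives [ATP] = 150 µM × f/(1 − f). Choosing f = 0.4, near the midpoint, yields 100 µM. She should compare genotypes there, Mg-free, with 1 µM IP3, keeping 5 mM ATP as a second condition.

Because ATP binds Ca2+, she must rebuffer and measure free Ca2+. Because lower ATP shifts the bell rightward, she should sample from 0.05 to 300 µM, concentrating above 10 µM. Higher mutant activity on the falling limb, with unchanged activation, indicates weakened inhibition.

This arithmetic establishes only saturation. Evidence for masking covers one site, so comparing both ATP levels must decide her case.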